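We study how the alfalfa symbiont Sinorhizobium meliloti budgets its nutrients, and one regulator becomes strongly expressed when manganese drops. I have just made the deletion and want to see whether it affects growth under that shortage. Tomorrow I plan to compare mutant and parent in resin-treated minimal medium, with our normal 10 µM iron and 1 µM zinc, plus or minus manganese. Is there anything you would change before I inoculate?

Yes, drop the iron and zinc as well, starting with the preculture. A tenth of your iron dose can hide a manganese-related defect, although this needs checking in your species. Compare unsupplemented medium with 1 µM additions of each metal separately and all three together. If the parent barely grows, supplement as little as possible. Look for a mutant-to-parent growth ratio below one that manganese corrects, and stay interested if iron corrects it too. Then verify specificity by testing whether the deletion hurts more in a manganese-importer mutant, measured against that importer mutant.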